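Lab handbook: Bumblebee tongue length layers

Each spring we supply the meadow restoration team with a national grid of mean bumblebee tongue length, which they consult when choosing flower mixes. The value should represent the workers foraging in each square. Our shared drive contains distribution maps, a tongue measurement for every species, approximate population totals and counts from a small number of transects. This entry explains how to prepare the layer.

These inputs come from pooling scattered sightings, so they reveal little about local numbers.

1. Sum the tongue lengths of a square's species and divide by the species count. Omitting abundance adds little bias unless it covaries with tongue length.
2. Avoid weighting by population over range area by default, because that can make locally rare bees dominate.
3. Check both versions against transect means weighted by effort-corrected counts, because this rule comes from winter birds and may not hold for bees. Keep the simple average unless the weighted one does better.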